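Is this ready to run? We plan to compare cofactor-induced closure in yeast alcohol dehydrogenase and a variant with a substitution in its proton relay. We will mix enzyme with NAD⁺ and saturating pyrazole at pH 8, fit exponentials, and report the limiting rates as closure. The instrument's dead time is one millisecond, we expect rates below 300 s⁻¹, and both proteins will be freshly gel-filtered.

Best answer: Most people would worry about missing the reaction during mixing, but at those rates your dead time leaves most of the amplitude visible.

My concern is that the change you are testing also touches the machinery of detection. The readout can then move while the process of interest stays put, or the reverse. In cell biology, degrading gene-activating cofactors can raise production of an introduced protein, possibly hiding its weaker binding to chromosomes.

Your detection depends on bound pyrazole shedding a proton and forming an adduct, and you are altering the route by which protons leave. If that becomes the bottleneck, you will report a closure defect that belongs to the trap. Saturation offers no protection, because the delay is first-order and comes after binding. The evidence rests on a single mutant, so for your variant this is a suspicion to test.

Add trifluoroethanol, which makes no adduct, and caprate, which needs no deprotonation, first confirming that they bind your enzyme and give a usable protein fluorescence change. Excite at 295 nm, record at 320–340 nm, and vary both NAD⁺ and trap for each protein. A step that precedes trapping must have identical constants whichever ligand follows. If the variant falls far behind wild type only with pyrazole, attribute that to trapping, and estimate closure by globally fitting the fastest trap's traces.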